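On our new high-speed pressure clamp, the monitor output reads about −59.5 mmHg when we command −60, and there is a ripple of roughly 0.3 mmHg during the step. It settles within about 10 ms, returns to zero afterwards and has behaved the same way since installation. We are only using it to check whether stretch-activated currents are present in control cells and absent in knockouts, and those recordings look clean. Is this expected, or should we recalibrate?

Yes, that's expected, and I wouldn't recalibrate. A 0.5 mmHg difference at −60 is less than 1%, and 0.3 mmHg of ripple is negligible beside the variation in membrane tension from one patch to the next. Settling in about 10 ms is normal for this kind of instrument, and the return to zero and unchanged behaviour since installation both point to a stable system. None of it could turn a responding cell into an apparent knockout.

Carry on with your recordings. For a present-or-absent comparison, interleave controls and knockouts on the same day with similar pipettes and the same pressure series, and report the number of responding patches out of the total, since some control patches may contain no channels.

Save the monitor signal alongside the current so you have a record of the stimulus for every blank patch. I'd only look again if the offset grows, the steps become sluggish or oscillate, or the pressure stops returning to zero. In that case, check the holder seals and tubing for leaks or liquid first, and take care to keep pipette solution out of the pressure headstage.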